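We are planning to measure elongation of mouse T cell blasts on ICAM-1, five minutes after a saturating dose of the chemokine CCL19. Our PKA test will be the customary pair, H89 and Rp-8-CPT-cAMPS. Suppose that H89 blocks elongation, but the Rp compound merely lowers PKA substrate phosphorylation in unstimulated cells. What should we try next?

Poor uptake is what most people would suspect, but reduced phosphorylation at rest would show that the compound gets inside. More telling is that it would fail only under stimulation. An inhibitor that works by keeping an activator off its target can be swamped when the cell starts producing more activator.

For you, that would mean CCL19 raising cAMP enough to defeat the Rp compound while leaving H89, an ATP competitor, effective. Gi coupling doesn't exclude this. Another Gi-linked chemokine, CXCL12, raises cAMP within seconds in CEM T cells, with a contribution from calcium. I can't promise that your blasts do likewise, but going straight to H89's other targets could take you away from a real PKA requirement.

Try less chemokine first. In CEM cells the antagonist can be ineffective against a strong stimulus and effective against a third or a quarter of it, probably because it faces less cAMP. Leave its concentration alone and dilute CCL19 through that range, going further if you are still at saturation. Choose a dose that clearly elongates vehicle-treated cells, and compare each treatment with its own baseline. Follow cAMP and PKA biosensors at ten-second intervals too. PKA activity returning only at high CCL19 would support competition, whereas elongation with PKA still silenced would justify investigating what else H89 inhibits.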